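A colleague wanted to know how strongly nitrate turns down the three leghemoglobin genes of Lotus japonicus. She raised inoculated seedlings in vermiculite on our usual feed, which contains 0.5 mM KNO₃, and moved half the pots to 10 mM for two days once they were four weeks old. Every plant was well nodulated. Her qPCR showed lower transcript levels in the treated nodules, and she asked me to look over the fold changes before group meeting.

My main concern is that her controls also received nitrate. A dose that allows good nodulation can still repress leghemoglobin, and two days at 0.5 mM can remove roughly one to two thirds of the transcripts. If the feed removes a fraction f, apparent fold repression equals true fold repression × (1 − f). Her values could therefore be about half the full effect, with Lb1 probably understated most.

I recommend repeating the experiment on nitrogen-free solution from inoculation. At four weeks, she should give separate groups 0, 0.5 or 10 mM KNO₃, or 10 mM KCl, for two days and harvest them together. She should assay each gene separately, normalize to two stable reference genes and report everything against 0 mM, after checking that KCl had little effect.

She can then estimate f as 1 − (expression at 0.5 mM / expression at 0 mM). That value cannot safely correct her existing data, because weeks of exposure may act differently from two days. A group kept on the usual feed throughout would answer that question.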